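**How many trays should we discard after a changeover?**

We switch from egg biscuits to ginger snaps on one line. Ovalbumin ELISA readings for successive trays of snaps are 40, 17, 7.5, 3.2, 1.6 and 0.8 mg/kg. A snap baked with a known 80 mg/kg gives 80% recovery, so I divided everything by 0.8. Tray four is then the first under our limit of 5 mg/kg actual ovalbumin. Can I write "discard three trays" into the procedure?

**Best answer:** Not yet, because your cutoff depends on the tail, where that factor is least trustworthy. Recovery after baking can slide to around 35–40% at a few mg/kg. A constant factor then makes the line appear to clear faster than it does. Tray four passes only if recovery exceeds 3.2/5, or 64%. Even tray five needs better than 32%.

Bake egg-free snaps and snaps containing roughly 2.5, 5, 10 and 25 mg/kg, dosing the dough with egg powder diluted in flour. Base the true values on baked weight. Run several extractions of each with your tray samples, plot mean reading against true content, and convert each tail reading along the straight line between its neighbouring references. Do not extend the curve below the lowest dosed snap.

Confirm the curve with a separately made 5 mg/kg batch. Discard trays until readings stay below that batch's by more than the measurement uncertainty, and repeat over several changeovers. Data on this decline are sparse, so let your own snaps set the number.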